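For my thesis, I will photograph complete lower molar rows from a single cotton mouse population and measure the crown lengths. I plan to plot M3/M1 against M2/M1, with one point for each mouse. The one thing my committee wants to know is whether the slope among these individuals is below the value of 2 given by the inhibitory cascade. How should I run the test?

Fit the line to your length ratios as planned. You would need widths too if you wanted to say whether the third molar is larger or smaller than predicted, because cotton mouse third molars run above prediction in length and below it in length-times-width area. Your committee's question concerns the within-species slope, which falls below 2 in cotton mice by either measure. One is enough for that answer.

1. Choose one side of the jaw consistently, and include only rows with three fully erupted, undamaged molars. Photograph them with the chewing surfaces level and a scale in view.
2. Record the maximum length of each crown. Repeat a subset on another day, repositioning the jaws, to see how large your measurement error is compared with the differences among mice.
3. For every animal, calculate x = M2/M1 and y = M3/M1. Plot the points, and check any outliers against their photographs for recording mistakes.
4. Regress y on x, letting the intercept vary freely. The ordinary least-squares slope is Cov(x, y)/Var(x). Name the fitting method in your thesis, since different methods give different numerical slopes.
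5. Draw mice with replacement until you have a sample of the original size, and refit the line. Repeat this a few thousand times, and use the middle 95% of the slopes as your interval.
6. Compare that interval with 2. The default test printed by most software compares the slope with zero, which is a different question. An interval wholly below 2 supports a shallower slope, while one containing 2 means your sample does not clearly distinguish it from the prediction.

Keep your measuring protocol, and give the committee the crown-length slope and its interval, plotted beside the line y = 2x − 1.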